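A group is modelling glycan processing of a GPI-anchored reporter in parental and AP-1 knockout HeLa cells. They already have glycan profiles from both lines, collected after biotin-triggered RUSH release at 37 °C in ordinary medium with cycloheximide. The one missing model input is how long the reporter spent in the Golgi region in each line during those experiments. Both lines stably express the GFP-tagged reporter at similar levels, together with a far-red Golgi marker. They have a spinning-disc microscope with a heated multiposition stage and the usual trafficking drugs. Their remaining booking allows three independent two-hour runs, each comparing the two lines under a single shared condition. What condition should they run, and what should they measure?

The missing number belongs to experiments that have already been done, so it has to describe Golgi passage at 37 °C, in ordinary medium, with cycloheximide. The natural choice is to repeat that release and film it. If a well-executed movie nevertheless gave the wrong residence time, I would suspect that arrival and departure had overlapped, so that slow ER export in one line looked like slow Golgi exit.

A 20 °C block would separate those steps, but it would also load the Golgi abnormally and allow extra processing time that the profiled molecules never had. Nocodazole would make individual stacks easier to resolve, while changing the organisation whose kinetics I need. The overlap is better handled in the analysis, because the movie shows the ER emptying as well as the Golgi filling.

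AP-1 loss could change Golgi shape, but the far-red marker lets me redraw the region in every frame. Similar expression makes unequal saturation unlikely. Recycling endosomes near the Golgi could inflate the late signal, although they should matter less during the first wave, and the model asks only for a regional time. Surface reporter above and below the Golgi should be largely excluded by confocal sectioning. Two hours ought to cover most of the passage.

I would therefore use all three runs for biotin release at 37 °C in the original medium, with the same biotin and cycloheximide doses and timing, and no other drug. I would image both lines side by side, taking two-colour stacks before release and about every two minutes afterwards. For each cell, I would measure background-corrected Golgi GFP as a fraction of whole-cell GFP, fit entry and exit using ER depletion to constrain the input, and report mean residence time, with runs as the replicates. My one check would be that the Golgi signal falls far enough in both lines to constrain the exit rate. I am confident about the condition, and moderately confident that three runs will resolve a modest difference.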